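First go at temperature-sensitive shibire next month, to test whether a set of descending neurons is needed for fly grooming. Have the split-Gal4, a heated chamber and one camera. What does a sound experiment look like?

Compare grooming in the same window at about 22°C and 32°C in three genotypes: split-Gal4 driving UAS-shibire-ts, the split-Gal4 crossed to the effector's background strain, and an empty split-Gal4 crossed to shibire. Heat alters grooming by itself, so your evidence is a larger drop in the experimental flies than in both controls.

Set up crosses now and rear them at 18 to 22°C, since shibire can have effects even at 25°C. Cross the driver to a GFP reporter too, and check expression in brain and nerve cord. Use one sex, 3 to 7 days old, with at least a day's recovery from CO2, and test at a consistent time of day.

Evoke grooming with a standard dusting, usually Reactive Yellow 86, because spontaneous grooming is too sparse to show a loss easily. Prewarm flies for 10 to 15 minutes, dust them, shake off the excess and film for 15 minutes at 30 frames per second or more. Measure temperature with a thermocouple inside an arena, as it often differs from the chamber setting. Your camera can cover several individual arenas provided the legs stay resolved, so mix genotypes in each run and rotate their positions.

Aim for about 20 flies per genotype per temperature, using fresh flies for each condition, over at least three days. Score blind, separating head, front leg, abdomen, wing and hind leg cleaning, since descending neurons may control only one movement. Pick your main measure beforehand and test the genotype by temperature interaction. Also score walking to exclude general motor trouble, and return some heated flies to 22°C for half an hour before dusting to show recovery.

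Before the real run, confirm that pan-neuronal shibire flies become paralyzed within minutes in your arenas. If your neurons give no phenotype, try GtACR1 or Kir2.1 before calling them dispensable, because shibire block can be incomplete and spares electrical synapses.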